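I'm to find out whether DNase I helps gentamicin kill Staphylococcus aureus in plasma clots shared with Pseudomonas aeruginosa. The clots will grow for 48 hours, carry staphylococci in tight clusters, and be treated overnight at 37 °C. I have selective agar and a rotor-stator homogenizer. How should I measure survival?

Plating counts particles, and my treatment could change how many cells each contains. Whenever a group registers as one, regrouping alone moves the count. Polymeric biguanide sanitizer does this to bacterial viruses: it clumps them, each clump makes one plaque, and killing is overstated.

My error would run the other way. DNase probably splits clusters that withstand homogenization, giving more colonies per survivor, so I might dismiss a useful enzyme.

Equal or higher counts therefore won't establish a lack of benefit. I'll run vehicle, enzyme alone, gentamicin alone and both, counting each species separately, rinses included. A rise with enzyme alone would suggest dispersal. I'll also inspect the homogenates. If clumping differs, I'll wash out the drug and mildly sonicate half of every sample until counts plateau, using settings harmless to a dispersed culture. I'll compare survival once particle sizes match.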